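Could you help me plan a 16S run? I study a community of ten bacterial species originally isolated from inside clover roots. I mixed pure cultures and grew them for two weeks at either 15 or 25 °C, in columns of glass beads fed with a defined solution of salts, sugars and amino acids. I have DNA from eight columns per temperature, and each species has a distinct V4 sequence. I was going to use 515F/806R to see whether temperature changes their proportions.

Keep 515F/806R, and put all sixteen extracts through one ordinary protocol. Consistency matters most here, because primer choice can shift apparent proportions considerably.

Root bacteria need special handling when they are extracted together with the root. Plastid and mitochondrial rRNA genes then compete for the primers and can supply most of the reads. In that case I would pilot discriminating V5–V7 primers with size selection, adding host-matched C3-spacer blockers if necessary. Your community grew from pure cultures on glass in a defined solution, so it contains no clover DNA to suppress.

Here is how I would proceed.

1. Compare the primers with the 16S genes of your ten species, since a mismatch could make one look scarce.

2. Prepare an extraction blank, a water control and a known mixture of DNA from the ten strains. The first two expose contamination, and the mixture shows amplification bias.

3. Amplify equal amounts of template with a high-fidelity polymerase, using the same modest cycle number throughout. Intermix the temperature groups on the plate.

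4. Purify the products with beads, add indexes, and sequence everything together. Your facility's normal depth should be ample for ten species.

5. Filter and denoise the reads, remove chimeras, and match the variants to your strains. Make sure the rarefaction curves reach a plateau.

6. Compare temperatures at equal depth using Bray–Curtis distances and PERMANOVA, with each column as a replicate. Plot each species too, remembering that rRNA gene copy number affects its share of reads.

If you later inoculate living clover and extract the roots, revisit the plan. Host suppression has worked better in some labs than others, so you would need to sequence a few root extracts and measure the bacterial fraction before scaling up. The column samples can go ahead now.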